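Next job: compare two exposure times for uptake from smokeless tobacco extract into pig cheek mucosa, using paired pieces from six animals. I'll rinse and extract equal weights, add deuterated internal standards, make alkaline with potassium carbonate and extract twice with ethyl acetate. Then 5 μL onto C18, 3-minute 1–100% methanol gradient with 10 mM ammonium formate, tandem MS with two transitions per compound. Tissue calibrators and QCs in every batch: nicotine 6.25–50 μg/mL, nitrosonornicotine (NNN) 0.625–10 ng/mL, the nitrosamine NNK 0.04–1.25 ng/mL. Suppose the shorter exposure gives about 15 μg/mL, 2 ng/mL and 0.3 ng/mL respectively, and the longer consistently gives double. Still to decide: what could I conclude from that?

Both sets of values sit inside the calibration ranges, with the longer exposure giving about 30 μg/mL nicotine, 4 ng/mL NNN and 0.6 ng/mL NNK. Pairing removes much of the variation between animals, and the deuterated standards correct for extraction losses and ion suppression.

With such a short gradient, could something native to the mucosa be counted as analyte? It would have to survive the alkaline extraction, elute at the same time and give both transitions in the right ratio. That is implausible at micrograms per mL for nicotine. The trace nitrosamines are more vulnerable, but a background large enough to matter would show up in the tissue calibrators as a raised intercept or distorted ion ratios at the low end, and the lowest NNK calibrator is about sevenfold below the smaller result. Paired pieces would also carry about the same native background, which would pull the ratio towards one. It would not produce a consistent doubling of three different compounds, so tissue interference does not explain this result.

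I could conclude that, under these conditions, the longer exposure leaves about twice as much nicotine, NNN and NNK in the rinsed mucosa, so tissue uptake had not levelled off by the shorter time. I'll report each compound per gram of tissue, with the paired ratio and its confidence interval across the six animals.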